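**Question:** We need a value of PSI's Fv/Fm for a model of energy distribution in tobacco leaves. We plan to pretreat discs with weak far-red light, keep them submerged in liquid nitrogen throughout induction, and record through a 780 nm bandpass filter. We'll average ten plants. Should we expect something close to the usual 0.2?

**Best answer:** Most people would worry about the discs thawing in the beam, but yours stay under liquid nitrogen.

What concerns me is that you attribute a change over time to one component while another can change in the same channel. Subtracting a starting value cannot remove a background that moves. Bacteria in dark wood hydrolysate illustrate this: they can bleach the medium as they multiply, so optical density understates their growth.

Your background moves upward. PSII has an Fv/Fm near 0.8, so its light will push your result above the pure PSI value, and your model will send too much energy to PSI.

Although 780 nm sounds safely remote, PSII in leaves at 77 K has a drawn-out tail that declines more slowly than PSI's band. Measured Fv/Fm bottoms out near 750 nm and then rises. Map it first, at 690 nm and every 10 nm across 730–780, and detect at the minimum. Record the Fm spectrum as well. Fit Fv/Fm as a weighted average of the 690 nm value and an unknown PSI value, with PSII's weight set to (a + bλ)/Fm. Give your model that fitted PSI value.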